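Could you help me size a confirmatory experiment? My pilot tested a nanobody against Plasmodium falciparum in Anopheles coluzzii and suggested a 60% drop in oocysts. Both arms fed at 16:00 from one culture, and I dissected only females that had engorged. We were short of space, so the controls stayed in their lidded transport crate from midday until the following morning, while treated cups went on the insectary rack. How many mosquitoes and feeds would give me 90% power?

Run a fresh pilot with both arms under the same lighting, and base the sample size on that. Your crate kept the controls dark around the meal, which tends to increase both prevalence and oocyst numbers. This happens even when females feed simultaneously and take similar amounts of blood. Your 60% may therefore be inflated, leaving an experiment built on it underpowered.

For all cups, provide three dark hours before the feed, foil during it, and about 18 hours in matching opaque containers, before returning to 12:12. Mix the arms across containers and monitor temperature and humidity inside. Add lit control cups in the same incubator to gauge the effect, whose size is uncertain beyond the one colony and strain examined.

After several feeds, fit negative binomial counts with treatment and lighting fixed, and feed and cup random. Take efficacy as 100 × (1 − treated/control) from the dark cups. Simulate experiments using a cautious efficacy and the fitted variation, increasing feeds and mosquitoes until 90% detect the effect.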